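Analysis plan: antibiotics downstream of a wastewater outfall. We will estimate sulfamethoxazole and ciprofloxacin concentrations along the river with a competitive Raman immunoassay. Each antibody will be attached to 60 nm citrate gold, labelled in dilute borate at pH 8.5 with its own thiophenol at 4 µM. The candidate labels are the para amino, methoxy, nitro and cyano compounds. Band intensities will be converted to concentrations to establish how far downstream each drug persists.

Each intensity comes from bound gold tags, so calibration depends on particles that survive labelling. Choosing labels by spectrum or polarity alone misses this. Under these conditions, electron-donating amino, hydroxy and methoxy groups aggregate the gold, whereas thiophenols with a Hammett constant σp above about −0.2 leave it dispersed when freshly coated. We will therefore shortlist by high σp first and compare spectra second. After checking that finished tags retain their colour and plasmon absorbance in river water, we will calibrate on nitro (σp 0.78, 1336 cm⁻¹) and cyano (0.66, 2225 cm⁻¹).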